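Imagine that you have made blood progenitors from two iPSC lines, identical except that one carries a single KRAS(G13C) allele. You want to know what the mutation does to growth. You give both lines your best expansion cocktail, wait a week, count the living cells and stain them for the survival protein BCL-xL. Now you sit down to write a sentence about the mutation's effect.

That sentence needs the cytokines in it. Give these cells only SCF and FLT3L, and the mutants cycle more and die less than wild type. Include IL-3, and they yield fewer cells than wild type. Perhaps mutant RAS makes up for weak stimulation but becomes stressful under IL-3, although that remains unproven.

So sort your progenitors, plate equal numbers, and run at least three media: SCF plus FLT3L, the same with IL-3, and your full cocktail. Multiply viable events by beads added and divide by bead events. Then divide mutant yield by wild-type yield in each medium. Does IL-3 take you below one? Use EdU and a death assay, with the dying cells left in, to find out why.

And your BCL-xL stain? It can be brighter in the losing population. You have interviewed the survivors, and they cannot tell you how many died.

This picture comes from very few donors, and other groups get mixed results. Test it across your own independent differentiations before relying on it.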